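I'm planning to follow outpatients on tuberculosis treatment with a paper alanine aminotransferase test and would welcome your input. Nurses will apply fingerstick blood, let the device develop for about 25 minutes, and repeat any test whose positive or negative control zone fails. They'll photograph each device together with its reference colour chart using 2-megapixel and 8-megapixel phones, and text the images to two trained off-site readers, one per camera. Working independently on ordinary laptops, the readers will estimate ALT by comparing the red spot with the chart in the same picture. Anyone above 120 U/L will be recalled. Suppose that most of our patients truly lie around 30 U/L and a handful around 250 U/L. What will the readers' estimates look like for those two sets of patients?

My first question is whether the colour survives the trip from paper to laptop. Phones alter white balance and exposure, texting compresses images, and screens differ. But the chart is in the same picture, so it undergoes nearly the same changes as the spot, and the comparison largely cancels them. Two megapixels should still put plenty of pixels across a spot a few millimetres wide, and its average colour needs little fine detail. To change a recall decision, the distortion would have to make 30 look like more than 120, or 250 look like less than half its value. Glare or a shadow over the spot alone might occasionally do that, but such a picture is usually visibly poor and can be retaken. I don't expect a systematic error that large.

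Then I think about development. This is an enzyme reaction, so the colour depends on time and temperature, which the printed chart cannot correct for. Provided 25 minutes suits the device at the clinic's temperature and the photographs are taken promptly, a few minutes' variation should shift readings modestly compared with the eightfold gap between these groups. Repeating tests with failed controls should remove most gross device failures.

Lastly, matching by eye is coarse, especially where deep reds begin to look alike. That could move an estimate by a chart step, which would matter near 120 U/L, but neither group lies there.

So I expect both readers to place most patients at the pale end of the chart, roughly 20 to 60 U/L, and the handful with high ALT clearly in the red range, roughly 180 to 300 U/L or more, with wider scatter. The two cameras should give broadly similar results, and the high group should be recalled while nearly all the others are not.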